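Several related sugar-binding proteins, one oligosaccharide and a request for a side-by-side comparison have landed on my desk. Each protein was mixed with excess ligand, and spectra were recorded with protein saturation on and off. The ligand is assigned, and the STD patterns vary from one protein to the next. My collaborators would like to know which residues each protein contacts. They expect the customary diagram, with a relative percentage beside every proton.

What would a zero in that diagram mean? The proton might be far from the protein, or it might be in the binding site and so broadened by exchange that its STD cannot be seen. A 50-fold ligand excess does not rule this out. Since normalization always makes some surviving signal 100%, the diagram would look convincing either way.

To tell these apart, I first need a ligand-only reference with the buffer, field and temperature of the mixtures. Signals that are broad even there say nothing about binding, and I will label them undetermined.

Next comes the essential comparison. For one protein at a time, I will put the off-resonance trace on top of that reference and look for assigned signals that have widened or lost height. I must examine all of them, because choosing only tidy peaks could discard the best evidence. I will look at unfiltered data too, as relaxation filters hide broad lines.

A dataset free of marked selective broadening gets the customary treatment, with STD = (I_off − I_on)/I_off expressed relative to the strongest proton. Initial slopes help with longitudinal relaxation bias, but not with vanished peaks.

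A dataset with severe, selective, protein-induced broadening gets an annotated structure instead of percentages. I will flag the broadened protons as likely participants whose STD is unmeasurable, and separately flag the remaining protons that show clear STD. If these fall on different residues, both probably bind, possibly through different registers or domains. I will write "no contact detected" only where lines are sharp and STD is absent. Any comparison involving such a protein stays qualitative.

Finally, broadening is indirect evidence and gives neither a distance nor an affinity. I can test my reading by adding competitor or more ligand, which should restore sharper lines, and probe exchange by varying field or temperature. Uniform widening identifies no residue and may just reflect poor shimming, a viscous sample or aggregation.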